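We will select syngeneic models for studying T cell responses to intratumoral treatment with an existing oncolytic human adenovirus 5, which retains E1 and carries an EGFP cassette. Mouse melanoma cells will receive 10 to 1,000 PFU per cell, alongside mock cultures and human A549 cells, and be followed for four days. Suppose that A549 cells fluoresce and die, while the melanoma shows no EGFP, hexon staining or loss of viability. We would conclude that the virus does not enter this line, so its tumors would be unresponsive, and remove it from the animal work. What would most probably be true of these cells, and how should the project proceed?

The usual reading would be that the melanoma lacks the receptor CAR and so excludes the virus. Low CAR is plausible, and the A549 result would rule out an inactive stock. Yet at 1,000 PFU per cell, with many more physical particles than that, some uptake through integrins and other attachment routes is likely. Poor receptor expression usually makes entry inefficient without abolishing it.

If the virus did enter, could all three readouts still be negative? They could, because each requires later events. Mouse cells generally support human adenovirus poorly, with restrictions that can affect early gene activity, genome replication and late protein production. Strong hexon staining needs new synthesis, and killing largely depends on progression through the viral cycle. EGFP is more informative if driven by an independent promoter, but it still requires nuclear delivery, transcription and translation. If coupled to late expression, it could remain dark despite efficient entry. A549 cells amplify the genome and cannot control for these restrictions.

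The more probable state is therefore uptake followed by an abortive infection, although these data cannot locate the block. The inference that tumors would be unresponsive is weaker still. Incoming capsids and viral DNA can trigger innate sensing in tumor cells or neighboring myeloid cells, promoting T cell recruitment and priming without any oncolysis.

The melanoma should stay in the project for now. Entry should be tested directly by quantitative PCR for internalized genomes after stripping surface virus, against a sample held cold to allow binding only. Its place in the animal work should then be decided by a small intratumoral pilot against vehicle, measuring T cell responses and tumor growth, with any benefit interpreted as probably independent of viral replication.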